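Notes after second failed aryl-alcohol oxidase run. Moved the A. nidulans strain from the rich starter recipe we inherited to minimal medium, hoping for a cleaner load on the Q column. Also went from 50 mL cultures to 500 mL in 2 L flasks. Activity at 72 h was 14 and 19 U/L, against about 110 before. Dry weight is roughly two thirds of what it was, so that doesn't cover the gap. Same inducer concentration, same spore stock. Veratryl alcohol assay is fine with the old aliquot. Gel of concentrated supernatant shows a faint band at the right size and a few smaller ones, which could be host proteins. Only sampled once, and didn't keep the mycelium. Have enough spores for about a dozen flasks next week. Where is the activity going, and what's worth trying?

My best bet is that the enzyme is being degraded in the minimal medium, helped by pH drift. Lower biomass alone would leave me about 70 U/L, so there is a fourfold gap to explain. Losing the rich medium's peptides can derepress proteases, and nitrate tends to push the pH up while ammonium pulls it down. The smaller bands fit but prove nothing, and one sample at 72 h could have missed an earlier peak. The fix would be buffering near pH 6.5, adding 0.5% casamino acids and harvesting sooner.

Next likeliest is that less is being made, since I changed scale too. Poorer aeration or bigger pellets would call for 250 mL in baffled 2 L flasks. Leftover glucose could also be delaying induction if my promoter is carbon repressed, in which case I should wash the mycelium into induction medium. Retention in the cells or poor FAD loading comes last.

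Before using any spores, I'll check the pH and glucose of any leftover supernatant. I'll also spike the old aliquot into it and into buffer, then assay immediately and after a night at culture temperature, with and without PMSF plus EDTA. Gradual loss that inhibitors prevent means proteolysis, loss regardless suggests instability, and full recovery points to production.

The twelve flasks will be six duplicate conditions at equal spores per mL: rich and minimal at both 50 and 500 mL, then minimal at 500 mL with 100 mM MES, with and without casamino acids. That separates medium from scale and tests the fix. I'll measure activity, pH and glucose daily to 96 h, note pellet size, and freeze mycelium to assay if the supernatants stay low. I should also streak a plate first to replenish the spores.

If minimal still loses, I'll go back to rich medium, in several small flasks if necessary, and diafilter at 10 kDa before the Q column. That should remove most of the peptides and salt anyway.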